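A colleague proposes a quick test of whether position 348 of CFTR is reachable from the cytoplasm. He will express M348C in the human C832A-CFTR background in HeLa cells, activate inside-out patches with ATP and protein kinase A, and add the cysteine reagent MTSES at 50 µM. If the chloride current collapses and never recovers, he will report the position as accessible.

A collapse would not establish accessibility. That dose strongly and permanently inhibits C832A-CFTR in inside-out HeLa patches even without the new cysteine. Because experience varies from lab to lab, he should first treat this parent identically, alongside vehicle, and compare leak-subtracted currents after washout. If it is strongly inhibited, he should change background or, unless negative charge matters, use the positive reagent MTSET. MTSET raises this parent's current two- to threefold, so it needs the same comparison. He should report position 348 as responsive only if mutant and parent clearly diverge.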